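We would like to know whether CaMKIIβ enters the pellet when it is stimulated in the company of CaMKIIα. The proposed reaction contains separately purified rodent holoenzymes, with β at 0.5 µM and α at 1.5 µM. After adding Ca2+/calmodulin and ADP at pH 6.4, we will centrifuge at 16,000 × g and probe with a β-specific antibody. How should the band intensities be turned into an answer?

Begin with what makes a pellet band. It contains background material that would come down without stimulation, plus whatever extra material the stimulus makes sedimentable at the chosen force. The assay works if that second contribution is large enough to see.

For 0.5 µM β alone, it is barely visible at 16,000 × g, and a 100,000 × g spin is needed. The lower force also gives no clear β increase with each isoform at 0.25 µM. This reaction, however, contains 1.5 µM α with 0.5 µM β, and in that mixture induced β pelleting is detectable at 16,000 × g. The planned spin is sufficient.

1. Combine pre-cleared stocks at the stated concentrations in 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20.
2. Induce with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP for 5 min at room temperature.
3. To estimate background, prepare the same kinase mixture at pH 7.4 with 50 mM EGTA, omitting calcium, calmodulin and ADP. Add an EGTA tube at pH 6.4 to separate the effect of those additions from that of acidity.
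4. Spin all tubes at 16,000 × g for 30 min at 4 °C.
5. Bring each pellet to the volume of its supernatant, load equal volumes and measure the β bands within the blot's linear range.
6. Call the pellet signal P and the supernatant signal S. Together they represent the recovered β, so the fraction pelleted is f = P/(P + S).
7. Calculate R = f(induced)/f(control). If stimulation adds nothing to the background, R is 1. A value reproducibly above 1 means that stimulation moves β into the pellet.

Go ahead at 16,000 × g, and report R as the response of β in the presence of excess α.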